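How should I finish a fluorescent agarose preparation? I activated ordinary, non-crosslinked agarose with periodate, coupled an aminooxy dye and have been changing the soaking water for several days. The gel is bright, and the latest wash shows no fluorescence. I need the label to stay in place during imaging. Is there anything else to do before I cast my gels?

Yes, purify it with solvents and then test the gel itself. Even water-soluble dye can leave agarose so slowly that washes look clean while half or more of the signal is still mobile. Weeks of soaking may not finish the job. Periodate activates only chain ends, so there is little bound dye and small residues count.

The essential treatment is dissolution in DMSO followed by acetone precipitation and soaking. These volumes suit 150 mg of dry agarose, or about 10 g of 1.5% gel. Scale by dry mass, exclude light and use solvent-resistant filters.

1. Filter, then rinse with 100 mL water, 150 mL acetone and 5 mL DMSO.
2. Dissolve completely in 20 mL DMSO, allowing about 90 minutes.
3. Add acetone until dense solid stops forming.
4. Filter, rinse with 100 mL acetone and leave overnight in 200 mL acetone.
5. Filter and rinse with 50 mL water followed by 100 mL acetone.
6. Air-dry for two days and store sealed at 4 °C.

Now measure fluorescence recovery after photobleaching, using some of your water-washed material as a positive control.

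1. Dissolve the solid in boiling water, cast at 1.5% and cover the gel with water.
2. Focus a confocal microscope about 100 µm above the glass, take baseline images and bleach a 10 µm spot.
3. Record for about 500 seconds. Repeat at several spots, following one for 1–2 hours.
4. Calculate R(t) = [I(t) − I₀]/[Ipre − I₀], where Ipre is the baseline intensity and I₀ is the intensity just after bleaching.

The plateau estimates the mobile fraction and should be indistinguishable from zero. Otherwise, dissolve, precipitate and soak again.

The evidence is limited and does not separate the two solvents' contributions, so keep both. Do not use this procedure with crosslinked agarose, solvent-sensitive ligands or embedded cells.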